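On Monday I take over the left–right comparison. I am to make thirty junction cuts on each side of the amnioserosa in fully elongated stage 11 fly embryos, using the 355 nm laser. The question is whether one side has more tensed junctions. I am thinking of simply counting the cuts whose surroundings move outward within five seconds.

That count needs a nuclear marker alongside the junction marker. Amnioserosa junctions normally move toward a cut, and the occasional outward movement goes with cutting the nucleus beneath. The support is only correlational, but my left–right difference could simply reflect how many nuclei I hit. They often extend under neighbouring cells, so aiming at junctions will not protect me. I will collect both channels as z-stacks before and after each cut and inspect every outward case. Any that struck a nucleus will stay out of the tension count on both sides.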